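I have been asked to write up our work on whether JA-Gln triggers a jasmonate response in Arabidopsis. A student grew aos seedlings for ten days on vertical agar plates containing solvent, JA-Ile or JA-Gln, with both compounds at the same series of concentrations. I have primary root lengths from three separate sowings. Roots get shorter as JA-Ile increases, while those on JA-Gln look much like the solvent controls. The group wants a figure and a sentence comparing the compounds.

Before I interpret a negative with a conjugate, I should ask whether the assay could have given a positive. That is a serious problem when sterile plants are sprayed and scored for siliques. Even JA-Ile, the established hormone, essentially fails there, probably because it does not reach the anthers inside closed buds. A candidate's failure then says nothing about its activity.

These measurements are of roots growing in direct contact with the medium. JA-Ile was supplied in the same way and shortened them in a dose-dependent manner. The assay plainly detects an active conjugate, so I can do the ordinary comparison without developing another delivery route.

I will average root length within each plate, express it as a percentage of the solvent mean for that sowing, and plot it against concentration. Plates will be my replicates and sowings my blocks, and I will show confidence intervals.

If the analysis bears out the first impression, my sentence will say that applied JA-Gln inhibits root growth less than JA-Ile over the range tested.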